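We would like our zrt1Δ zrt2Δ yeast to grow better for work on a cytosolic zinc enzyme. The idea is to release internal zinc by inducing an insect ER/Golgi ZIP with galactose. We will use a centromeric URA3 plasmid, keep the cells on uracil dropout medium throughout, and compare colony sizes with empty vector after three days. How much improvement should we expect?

Plasmid loss is the usual worry, but continuous selection covers that. I would question the assumption that a deprived cell benefits from any delivery of what it lacks. Forcing a nutrient out of one compartment can leave too little there or too much where it arrives, however poor the overall supply.

You may therefore get smaller colonies. An ER/Golgi ZIP can inhibit this very strain, and although robbing the secretory pathway seems the obvious reason, the likelier one is surplus cytosolic zinc. That isn't established for ZIPs generally, but if it applies to yours, feeding the cells zinc would compound the damage, and you might discard an active transporter as merely toxic.

Treat any slowdown as unresolved, and spot both strains on galactose with and without the cell-permeable chelator TPEN. Begin at 20 µM, going lower if the control suffers. If the ZIP strain itself grows better with TPEN, that supports cytosolic excess much more clearly than harm from added zinc, which could be an unrelated stress. Run that comparison before you supplement the medium.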